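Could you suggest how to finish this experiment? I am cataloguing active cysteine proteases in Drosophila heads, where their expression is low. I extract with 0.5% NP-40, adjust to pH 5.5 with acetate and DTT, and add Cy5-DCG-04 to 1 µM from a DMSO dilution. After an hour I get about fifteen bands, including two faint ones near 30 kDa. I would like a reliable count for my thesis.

Most people add the probe straight from DMSO, but that delivers its ethyl ester, which can label so many bystanders that most of your fifteen bands may be nonspecific. Make the free acid first. Incubate 2 µl of 1 mM probe with 16 µl water and 2 µl of 100 mM NaOH for just one hour in the dark, then use 0.5 µl per 50 µl reaction. The benefit has limited evidence behind it, so run treated and untreated probe together, each with and without 10 µM ALLN pretreatment. Count only what ALLN removes.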